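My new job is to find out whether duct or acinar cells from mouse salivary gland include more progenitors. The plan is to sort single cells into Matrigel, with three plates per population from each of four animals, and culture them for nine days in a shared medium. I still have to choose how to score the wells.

My first instinct is to count organoids, but that defines a progenitor by how the conspicuous ones behave. Real cases lacking the chosen trait then disappear together. Food microbiologists meet this when they insist on DNA patterns from two enzymes: some long-resident *Listeria innocua* strains give only one, perhaps because methylation blocks cutting, and persistence is underestimated.

My chosen trait would be bulk. If one lineage builds smaller clones, I could wrongly call it poor in progenitors. That happens to mammary luminal cells, whose frequency comes out at about half its replating value. I can't assume the same factor here, or say which lineage would suffer.

First I'll confirm that a secondary colony assay supports both lineages. On day 9 I'll record visible structures, leave everything unfixed, and replate each well separately, apparent blanks included. A table of visibility against colony formation should show whether inspection shortchanges either population. My report will give the proportion of wells producing colonies and, as a separate measure, the median and spread of output per positive clone.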